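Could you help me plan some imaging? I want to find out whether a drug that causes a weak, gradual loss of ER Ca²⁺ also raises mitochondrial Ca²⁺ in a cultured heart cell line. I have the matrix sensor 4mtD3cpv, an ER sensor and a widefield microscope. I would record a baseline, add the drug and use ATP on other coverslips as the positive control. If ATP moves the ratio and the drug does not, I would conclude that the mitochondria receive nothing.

A probe that reports a large transient can still miss a small, slow change. In a cardiac cell line treated with resiniferatoxin, 4mtD3cpv can stay flat while the matrix probe mito-R-GECO1 brightens, and yet respond perfectly well to ATP. Your drug or line may behave differently, but your present design could give a convincing negative that is wrong. I would proceed as follows.

1. Prepare sister coverslips, some expressing mito-R-GECO1 and some 4mtD3cpv. This is the change that matters most. The red probe's listed Kd is about 0.14 µM, against 0.6 µM, which probably accounts for its extra response.

2. Use your ER sensor to establish a dose and time course for release, and make the mitochondrial recordings long enough to cover it.

3. Add the drug while recording. Preincubation is a different experiment. Express the red signal as (F − F₀)/F₀, using background-subtracted fluorescence and each cell's own baseline, F₀.

4. Record vehicle for the same length of time. You have no ratiometric correction with this probe, and drift can resemble a gradual response.

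5. Run a matrix pH control with the drug. R-GECO1 is pH-sensitive, so some of its rise could have nothing to do with Ca²⁺.

6. Keep 100 µM ATP as a separate positive control and finish with 1 µM ionomycin. Read these only as evidence that the probes respond to large changes.

If 4mtD3cpv detects the drug, carry on with it. Use it also for any comparison of resting levels between dishes, since raw red brightness depends on expression. If only mito-R-GECO1 responds, claim uptake after showing that pH cannot explain the rise or that blocking the mitochondrial Ca²⁺ uniporter removes it. If both detect ATP but not the drug, verify ER release and titrate the dose, and only then report no detectable transfer.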